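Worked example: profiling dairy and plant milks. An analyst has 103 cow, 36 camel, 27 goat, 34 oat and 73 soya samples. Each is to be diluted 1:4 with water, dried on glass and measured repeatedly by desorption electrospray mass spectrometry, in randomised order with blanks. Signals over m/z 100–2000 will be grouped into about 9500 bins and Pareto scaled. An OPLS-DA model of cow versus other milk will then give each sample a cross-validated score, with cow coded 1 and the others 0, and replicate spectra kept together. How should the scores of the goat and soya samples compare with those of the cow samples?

The obvious expectation is that cow samples will score near 1, and goat and soya samples near 0. Soya lipids are rich in polyunsaturated C18 chains and lack the short-chain triacylglycerols of ruminant milk. Goat milk is more like cow milk, but contains distinctly more caprylic and capric acid, which shifts many peaks together.

With 9500 bins and only 273 samples, could the model simply be fitting noise? It could separate even arbitrary labels in its training data. These scores, however, come from held-out samples, and keeping replicates together prevents a sample from helping to predict itself. A model built on noise would give all the milks overlapping scores around the overall mean of about 0.38. Randomised running order also stops instrument drift from tracking milk type.

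The first expectation therefore holds. Goat and soya should both score well below cow, clustering near 0 while cow clusters near 1, with goat the more likely to lie somewhat towards the cow group.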